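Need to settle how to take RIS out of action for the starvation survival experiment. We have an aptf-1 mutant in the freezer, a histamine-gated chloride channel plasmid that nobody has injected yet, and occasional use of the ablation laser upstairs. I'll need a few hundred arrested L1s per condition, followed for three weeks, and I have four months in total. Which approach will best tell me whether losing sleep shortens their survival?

Use the aptf-1 mutant, and confirm the result with a genetic RIS ablation strain, since aptf-1 is also expressed in a few other neurons. Request one expressing egl-1 from the flp-11 promoter now, from the CGC or the Bringmann lab.

I'd spend the first month backcrossing and piloting, then run three overlapping replicates:

- Bleach well-fed mutants and matched wild types, and rotate three tubes each at 20°C, with 5 mL of sterile M9 and one larva per microlitre. Match density and omit ethanol (including cholesterol stock), as both affect survival.
- Every two or three days, plate 50 to 100 larvae per tube. Score survival blind, prodding still animals, then recovery to L4 three or four days later.
- Compare median survival, treating independent bleaches as replicates. Allow a fourth week in case wild types linger.
- Film some larvae in the first few days to confirm sleep loss.

If both strains die early, lost sleep is a good explanation, although other RIS functions could contribute. If you can't get the ablation strain, use a flp-11 mutant.

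The laser won't deliver hundreds of animals. The histamine channel suits a later study of when sleep matters, but building lines and validating three weeks of silencing could consume your four months.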